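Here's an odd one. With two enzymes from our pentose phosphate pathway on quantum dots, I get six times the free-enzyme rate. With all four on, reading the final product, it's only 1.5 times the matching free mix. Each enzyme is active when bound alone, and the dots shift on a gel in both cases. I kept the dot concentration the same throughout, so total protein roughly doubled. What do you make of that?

My best bet is that you've run out of dot surface. With twice the protein, the four enzymes compete for space and the weaker binders stay in solution. Crowded dots are also less easily bridged into the clusters that support channeling. The gel would still shift, because that only shows that something has bound.

I'd hold the enzymes constant and try one, two and four times the dots. Doubling restores your original loading, so the enhancement should climb around there, though it will eventually level off. A protein stain on the gel should also reveal any unbound enzyme.

With His-tagged multimers, addition order may also decide which enzymes become neighbors. Try adding them to the dots in pathway order, 10 minutes apart. In a second tube, add a quarter of the dots before each enzyme to give it fresh surface. Either can raise flux, but results are mixed, so compare both with a premixed batch.

If these changes don't help, one of the added steps is probably limiting, which would hide the gain from your fast pair. Triple each enzyme in turn, keeping protein per dot constant and running matched free controls, then give more of the surface to whichever raises the rate. Assaying the original pair within the four-enzyme assembly is a useful cross-check, if your readout allows it, since a surviving sixfold gain points to the other steps.

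Should none of this work, assemble the two pairs on separate dots and add the downstream pair once its substrate has built up.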